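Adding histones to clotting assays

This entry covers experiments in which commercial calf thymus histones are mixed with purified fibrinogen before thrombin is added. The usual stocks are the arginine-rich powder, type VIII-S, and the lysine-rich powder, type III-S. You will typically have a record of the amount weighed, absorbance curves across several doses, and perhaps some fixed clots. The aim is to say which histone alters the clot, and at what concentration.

Most people begin by labeling the arginine-rich stock "H3" and dividing its concentration by the mass of that protein. However, H4 is also rich in arginine, and core histones co-purify. Expect type VIII-S to contain chiefly H4 and H2 variants, with a minor share of H3. Type III-S should be chiefly H1.

1. Match the reagent to the question. This choice matters most. Obtain recombinant or individually purified H3 for any H3-specific work, because a mixture's activity could come from any component. Reserve type VIII-S for studying core histones together.

2. Dose in mg/L and record "mixed core histones" with the lot number. Avoid "H3-enriched," which also implies an unverified composition. A series extending to 100 mg/L is suitable for measurable effects on fibrin.

3. Analyze each lot by tryptic LC-MS/MS. Pool variants by family and count each shared peptide once to avoid inflating totals. A weak H3 signal does not by itself mean digestion failed.

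4. Run 15% SDS-PAGE or a quantitative immunoblot beside purified standards. This independent check is needed because trypsin cuts H3 into small pieces that are easily missed.

5. Convert to molarity only with a measured mass fraction. Use µM = mass fraction × total mg/L ÷ kDa, taking 15.3 for H3, 11.3 for H4 and about 14 for H2A or H2B. Assuming purity inflates the dose by the reciprocal of the mass fraction.

6. Make clots with and without your lot under identical conditions to learn its effect. Never use that effect to identify the powder, because fibers may become thicker or thinner, and turbidity may rise as much as with H1 or much less. The cause of this inconsistency is untested. Obtain electron micrographs before equating higher turbidity with thicker fibers.

The expected composition rests on a single laboratory's evidence, so let your own analysis overrule it. Recombinant and verified single histones are exempt from this composition warning.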